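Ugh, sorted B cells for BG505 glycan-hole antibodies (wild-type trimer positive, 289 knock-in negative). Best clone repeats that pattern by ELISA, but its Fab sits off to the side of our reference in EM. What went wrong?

Probably nothing went wrong technically, but your clone may bind the neighboring C3/V4 epitope. The 289 knock-in (P291S) can block those antibodies too, through either the added glycan or loss of the proline, so neither your sort nor your ELISA establishes hole specificity. I'd keep the clone and consider these explanations, in order.

1. It binds C3/V4, or the same hole from another angle or at its edge. Align the maps on the trimer alone, dock a BG505 model, and compare where the Fab tips touch relative to 241 and 289, and to 339, 357 to 360 and 392 in C3/V4. Fab bodies can lie well apart while their footprints overlap. This is the quickest check and needs no new material.

2. The offset comes from processing. Preferred orientation, low occupancy or imposed threefold symmetry can distort Fab density, and 2D classes alone can mislead. If the density is weak or smeared, reclassify in C1 from a low-pass filtered, unliganded trimer, adding tilted images if views are missing.

3. It binds elsewhere, and the knock-in protein differs in some other way. This matters mainly if the contact is far from 289, especially if you used the same lot for sorting and ELISA. Confirm that both probes have matching tags and stabilizing mutations, compare PGT145 or PGT151 binding, and remake the knock-in if it looks poorly folded.

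At the bench, add the 241 single knock-in to your ELISA, and test neutralization of the parent, separate 241 and 289 knock-ins, N339A, N392A and a 357 to 360 mutant beside your reference. Losing the last three while tolerating 241 supports C3/V4, although not all antibodies there need those glycans. Loss at 357 to 360 alone also fits the overlapping C3/465 site, so include T465N, though it may not separate the two.

I'd also run a competition with your reference in both orders. Saturate captured trimer with one Fab at about 1 micromolar, then add the other, including self-competition and a distant binder as controls. Treat this only as support, since C3/V4 antibodies can block hole antibodies in one direction, and a lack of blocking still allows an epitope on the far side of 289.

If the footprint remains ambiguous, try a few point mutations under it or go to cryo-EM.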